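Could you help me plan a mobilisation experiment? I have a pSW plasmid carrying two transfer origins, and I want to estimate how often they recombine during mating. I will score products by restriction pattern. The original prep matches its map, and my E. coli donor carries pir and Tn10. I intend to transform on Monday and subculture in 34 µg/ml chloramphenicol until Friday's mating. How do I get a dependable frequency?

Change the selection first. Use about 10 µg/ml from Monday's plates onwards, check that this stops plasmid-free cells, and skip unnecessary subcultures. With paired origins, routine doses can enrich plasmids carrying IS10, which your donor's Tn10 supplies, just ahead of cat. The origins stay intact, but the backbone gains 1.3 kb, so you could misclassify altered patterns when scoring recombination. Size backbone and insert separately in donors and products, using enzymes that spare IS10. Support for the lower dose is limited and protection is incomplete, so replace any affected donor before mating.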